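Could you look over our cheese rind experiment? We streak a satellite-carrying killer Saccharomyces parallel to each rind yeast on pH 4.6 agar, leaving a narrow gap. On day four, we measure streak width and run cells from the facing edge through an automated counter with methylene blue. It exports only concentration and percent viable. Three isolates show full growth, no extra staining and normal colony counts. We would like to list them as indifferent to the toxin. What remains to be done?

You need later observations, cell shapes and a toxin-free comparison. Your present measurements all concern growth or survival. A yeast can pass them while elongating, and a late white ridge along the streak would look like vigorous growth.

1. Cure the producer by growing it on rich medium with about 5 µM cycloheximide. Confirm that the satellite double-stranded RNA is gone and that it no longer kills a sensitive lawn. This cannot remove chromosomal toxin genes.

2. Streak each isolate beside the original and cured producers under identical conditions, in about ten independent replicates.

3. Score inhibition and staining around day five, then continue incubating, recording white or raised growth separately. Set the endpoint with a known halo-forming pair if possible. Otherwise, try readings every two days for two weeks, although that schedule is untested.

4. Suspend target cells in buffered saline from the edge facing each producer and from distant growth. Sample even if the edges look ordinary.

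5. Examine them yourself in a counting chamber. Fix a criterion beforehand, such as length exceeding twice the width, and divide the elongated count by the normal count. This is the information your export lacks.

6. Adjust each suspension to 1,000 cells/mL, plate 100 µL, and count colonies after three days. Relative viability is the facing-edge count divided by the distant count. Elongation and killing can occur together.

7. Compare replicates, using Welch's t-test if variances differ. Attribute a change to the toxin only if it is absent beside the cured strain, since nitrogen starvation, carbon source and temperature also affect shape.

Write "no response detected" only if inhibition, death and shape change are all absent after extended incubation with working controls. The evidence for this response comes from very few strains on lawns, so run a spotted lawn alongside your streaks. Curing shows dependence on the satellite, without proving that toxin alone suffices.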